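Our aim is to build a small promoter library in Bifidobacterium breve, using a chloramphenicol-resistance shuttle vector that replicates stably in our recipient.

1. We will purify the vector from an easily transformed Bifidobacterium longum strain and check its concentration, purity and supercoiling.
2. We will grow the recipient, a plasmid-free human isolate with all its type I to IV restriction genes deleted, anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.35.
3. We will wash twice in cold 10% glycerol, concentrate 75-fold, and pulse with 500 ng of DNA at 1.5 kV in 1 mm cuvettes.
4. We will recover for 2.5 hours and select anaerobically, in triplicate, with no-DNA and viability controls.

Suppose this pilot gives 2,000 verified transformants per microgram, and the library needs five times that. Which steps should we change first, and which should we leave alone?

Restriction would normally be my first suspect in a bifidobacterium, but this recipient has lost all four types, so changing the donor or methylating the DNA should gain little. There is no resident plasmid to compete with, and stable replication argues against a poor replicon. Provided the DNA checks pass, I see no reason to touch step 1. Recovery for 2.5 hours should also allow resistance to appear, and extending it risks counting sister cells as independent clones.

What catches my attention is that growth and selection are explicitly anaerobic, while washing and pulsing are not. Two cold glycerol washes and a pulse at the bench suit E. coli, which tolerates air and dilute solutions well. Here, an anaerobe leaves a medium containing cysteine, is resuspended repeatedly in presumably aerated liquid, and then has its membrane opened. B. breve tolerates some oxygen when intact, but I expect damaged cells to cope less well.

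The same wash removes the sucrose in which the cells grew. Ten percent glycerol looks like ample osmotic support, but glycerol crosses membranes, so it gives less lasting protection than sucrose. The unbuffered wash may also leave the cells more vulnerable to autolysis. A viability count taken before the pulse could miss both problems, because the injury may only become lethal afterward.

Could the pulse simply be too weak for a thick Gram-positive wall? It gives 15 kV/cm, which is a plausible field, although perhaps not the best one. Raising it while the cells are fragile could kill more than it transforms. Harvesting at an OD600 of 0.35 is reasonable too. Using less DNA might improve the yield per microgram without giving me any more library members.

I would therefore change step 3 first, washing in cold, oxygen-free sucrose with a little citrate and keeping the cells anaerobic through the pulse and transfer into prereduced recovery medium. I would leave the DNA source, growth, voltage, recovery time and selection alone. To judge the change, I would split one culture between the old and new handling and count survivors after pulsing alongside transformants. I am fairly confident this is the right place to begin, though less sure it will supply the whole fivefold gain.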